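Dear student,

A control in a psychology experiment on detachment is meant to show how people feel when nothing detaches them. A nature video seems ideal. Yet watching one alone in dim light makes many people feel somewhat unreal, possibly through passive immersion, so a deliberate induction such as mirror gazing looks weaker than it is.

The general trouble is that a comparison condition is an experience too, and whatever it contributes in the treatment's direction goes missing from the difference. Now consider your project.

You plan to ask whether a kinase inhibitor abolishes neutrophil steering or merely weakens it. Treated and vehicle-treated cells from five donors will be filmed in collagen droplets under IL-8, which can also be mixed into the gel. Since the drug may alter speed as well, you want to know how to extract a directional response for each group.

You will be tempted to subtract the movement in droplets with equal IL-8 on both sides. That would be your nature video: it looks neutral, but neutrophils in it can drift slightly outward. The evidence is limited, and the explanation, that collagen may adsorb IL-8 and leave a faint gradient, is untested. Weak responses suffer most. A drift of 0.5 µm/min would take a tenth from a 5 µm/min response but half from a 1 µm/min response, so weakened steering could pass for abolished steering.

The psychologists can swap their video for reading. You should keep your control, but use it for speed. With both drug and vehicle, run gradient, uniform, IL-8-free and gel-only droplets. Take the speed response as uniform minus IL-8-free. Take steering as gradient minus IL-8-free outward velocity, after confirming that the latter is near zero. If steering survives the drug, treated cells should also head inward in the gel-only droplets.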